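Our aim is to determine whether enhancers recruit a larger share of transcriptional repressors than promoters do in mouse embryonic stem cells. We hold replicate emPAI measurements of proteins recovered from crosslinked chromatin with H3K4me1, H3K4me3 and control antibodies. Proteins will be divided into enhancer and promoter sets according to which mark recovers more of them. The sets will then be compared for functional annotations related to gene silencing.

These measurements arise when an antibody captures a marked fragment and brings along whatever is crosslinked to it. Each score thus reflects marks throughout a protein's occupied chromatin, however its peaks are annotated. Polycomb proteins blanket the surroundings of repressed promoters, where both marks are comparably sparse. Their scores should nearly tie, with PRC2 edging toward H3K4me1. Sorting by the higher score could put a whole silencing complex into the enhancer set and create the very enrichment we are testing.

After averaging replicates and requiring a fivefold excess over control, we will record each H3K4me3/H3K4me1 ratio. All PRC1 and PRC2 subunits will be flagged by membership and withheld from both sets, however well they agree. Remaining near ties will be set aside as ambiguous. Because evidence across cell lines and protocols is lacking, we will choose that cutoff from the margins of calls contradicted by ChIP-seq.

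We will compare silencing annotations using Fisher's exact test, then repeat the comparison with Polycomb restored. Enrichment that depends on those subunits will not count as evidence of repressors at enhancers.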